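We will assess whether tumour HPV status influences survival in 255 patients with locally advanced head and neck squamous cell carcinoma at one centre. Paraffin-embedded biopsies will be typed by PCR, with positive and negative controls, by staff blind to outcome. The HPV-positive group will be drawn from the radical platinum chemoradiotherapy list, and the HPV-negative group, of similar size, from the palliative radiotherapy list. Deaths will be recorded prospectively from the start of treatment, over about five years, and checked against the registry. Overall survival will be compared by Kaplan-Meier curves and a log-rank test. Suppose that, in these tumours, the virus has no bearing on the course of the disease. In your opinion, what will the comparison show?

If the virus has no bearing on the disease, the obvious expectation is two overlapping Kaplan-Meier curves and a non-significant log-rank test. That requires the groups to have a similar prognosis apart from HPV status.

Here they do not. Every HPV-positive patient comes from a list of people judged fit for potentially curative chemoradiotherapy, and every HPV-negative patient from a list of people too frail, or with disease too extensive, for cure to be attempted. Survival after palliative radiotherapy is typically measured in months, whereas a substantial share of radically treated patients live five years. With roughly 125 patients per group, that gap will be readily detected. Blinded typing and registry checks cannot remove it, and neither can statistical adjustment, because HPV status and treatment intent coincide completely. Both groups should instead come from the same radical-treatment cohort, with adjustment for age, stage, site, smoking and performance status.

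As designed, the comparison will almost certainly show markedly better survival in the HPV-positive group, produced entirely by patient selection and treatment.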